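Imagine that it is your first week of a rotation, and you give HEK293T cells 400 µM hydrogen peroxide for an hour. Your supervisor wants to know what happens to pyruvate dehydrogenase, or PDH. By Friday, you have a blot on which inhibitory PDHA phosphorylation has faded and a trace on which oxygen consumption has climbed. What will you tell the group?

Tell them that activity probably went down. PDH has more than one brake. Peroxide releases the phosphate brake but applies another by reversibly oxidizing three cysteines on the DLAT subunit, and that one can win. Your extra oxygen consumption may come from glutamine. So isolate mitochondria, keeping phosphatase inhibitors in and reductants out, and compare the PDH rate per unit of protein with that of untreated cells. Laboratories do not all agree on this effect, so run that assay on your own cultures before you claim either direction.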